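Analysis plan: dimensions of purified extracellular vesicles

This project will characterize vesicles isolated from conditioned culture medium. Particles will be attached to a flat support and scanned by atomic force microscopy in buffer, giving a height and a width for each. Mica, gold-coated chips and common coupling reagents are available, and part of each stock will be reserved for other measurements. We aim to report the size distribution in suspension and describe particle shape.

A soft vesicle's measured dimensions depend on the surface holding it, so surface choice takes priority over any later correction. EDC/NHS coupling to a mixed carboxyl/methyl monolayer on gold can capture fewer vesicles, flatten them more and roughly halve their volume-equivalent diameter. Rupture or selective capture may be responsible, and arithmetic reverses neither. We will therefore start with poly-L-lysine/glutaraldehyde on mica.

1. We will cover freshly cleaved mica with 100–200 µL of 0.01% (w/v) poly-L-lysine, then 100–200 µL of 0.2% glutaraldehyde in water, then about 15 µL of vesicles in amine-free buffer. Each incubation will last 30 minutes and end with thorough rinsing in PBS at pH 7.2.

2. Samples will stay under PBS and be imaged within a day in tapping mode, with a cantilever near 0.1 N/m.

3. For about 100 particles, we will record height H and width at half height W. For rounded particles much taller than the tip radius r, the diameter is approximately D = W cos θ − 2r(1 − sin θ), where θ is the tip half-angle.

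4. Assuming ellipsoids, we will estimate suspension diameter as (D²H)^(1/3).

5. We will plot H/D against that diameter. A negative slope will indicate that larger particles flatten more. Mean H/D alone is insufficient because fragments can look round.

6. We will compare sizes with electron microscopy or light scattering of the same stock, allowing for scattering's bias toward large particles. Sparse coverage with missing large particles will suggest rupture or selective capture. Normal heights with excessive widths will suggest aggregation.

7. If these checks fail, we will try another surface and keep the one closer to the independent sizes.

We will report shape as immobilized, since H/D near 0.6–0.7 is expected even on this mica. The surface preference rests on limited evidence and may not extend to fully carboxylated or PEG-coated monolayers, which makes step 6 essential.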